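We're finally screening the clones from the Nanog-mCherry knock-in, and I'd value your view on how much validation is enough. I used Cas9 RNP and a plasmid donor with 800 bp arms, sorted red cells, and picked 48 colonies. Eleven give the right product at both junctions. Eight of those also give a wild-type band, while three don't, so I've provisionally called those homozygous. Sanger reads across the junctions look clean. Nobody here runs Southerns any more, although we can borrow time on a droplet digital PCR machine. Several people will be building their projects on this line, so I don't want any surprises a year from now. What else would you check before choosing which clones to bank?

Copy number is the main gap, so take the ddPCR time. Assay all eleven for mCherry, plasmid backbone and the unmodified Nanog allele against a two-copy reference. You want one mCherry copy in heterozygotes, two in homozygotes and no backbone. Extra copies suggest concatemers or random integration, which junction PCR misses.

Be cautious about the three homozygotes, because a deletion removing a primer site also abolishes the wild-type band. Run long-range PCR from outside both arms and nanopore-sequence the products. Include the heterozygotes' untagged alleles, which often carry Cas9 indels.

For the best four or five, check mycoplasma and karyotype, by shallow sequencing or chromosome counts plus ddPCR for the common trisomies 8 and 11. Compare Nanog protein, growth and differentiation with the parental line. Confirm that mCherry tracks Nanog staining and falls on differentiation, bearing in mind that free mCherry can substantially outlast Nanog. I'd only chase off-targets that closely match the guide.

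Bank three independent clones at low passage, with matched parental cells, and test a thaw. I'd favour heterozygotes with an intact second allele unless you need the extra brightness. Picked colonies can be mixed, so subclone any with non-integer copy numbers first.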